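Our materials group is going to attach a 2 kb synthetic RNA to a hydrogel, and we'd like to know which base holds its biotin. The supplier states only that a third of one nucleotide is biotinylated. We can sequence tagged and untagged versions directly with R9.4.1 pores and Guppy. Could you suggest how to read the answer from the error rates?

Your biotin could be on cytidine, where it raises aggregate errors mainly at U and so resembles pseudouridine. Avoid assigning it from totals. Start by subtracting untagged from tagged mismatch rates site by site, then find the base enriched in the 100 greatest differences over the 100 smallest. This method can misread 2′-O-methylation, and its success beyond one heavily modified synthetic RNA remains unsettled. Check that a biotinylated cytidine standard gives C and that two untagged batches produce no similar skew. Accept the assignment if both hold, and otherwise commission mass spectrometry.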